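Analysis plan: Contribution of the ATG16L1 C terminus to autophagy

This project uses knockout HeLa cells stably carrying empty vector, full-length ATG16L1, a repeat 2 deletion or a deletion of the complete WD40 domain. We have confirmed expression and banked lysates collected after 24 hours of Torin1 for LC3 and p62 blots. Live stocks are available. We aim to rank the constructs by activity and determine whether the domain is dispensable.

The banked endpoint cannot distinguish normal from delayed autophagy, so our primary outcome will be flux at 0, 1, 3, 6, 12 and 24 hours of Torin1:

Flux = (LC3-II/loading control) with bafilomycin − (LC3-II/loading control) without it.

Analysis requires matched expression and a full-length rescue that resembles parental cells. Lines remaining at empty-vector levels will be called inactive, and those rising late will be called delayed.

We predict that full-length protein will rank first, whole-domain deletion second and repeat 2 deletion last, because an incomplete propeller can disable the remaining protein. That order will suggest remnant interference and will not establish a role for repeat 2. Co-immunoprecipitation of FIP200, WIPI2 and ATG5, before and after induction, will test whether binding fails despite retained sites.

Basal turnover will be compared directly between untreated lines, using 18 hours of azidohomoalanine, a two-hour chase and a reading 12 hours later. Higher retention indicates slower degradation.

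Because published findings are mixed, we will test these predictions, calling the domain dispensable only if both timing and basal turnover are normal.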